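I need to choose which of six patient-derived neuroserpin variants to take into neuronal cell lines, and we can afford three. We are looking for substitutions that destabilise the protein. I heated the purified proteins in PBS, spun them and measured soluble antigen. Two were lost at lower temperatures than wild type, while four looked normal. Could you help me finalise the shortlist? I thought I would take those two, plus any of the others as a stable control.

Your stable control has yet to earn that label. Neurons are crowded with macromolecules that promote self-association, and a variant that looks normal in PBS can be unstable under crowding. You could discard a good candidate or choose a defective control.

Before selecting, retest wild type and all six variants at 250 μg/ml, both with and without 30% Ficoll 70. Heat triplicates together for two hours at 2°C intervals around each transition, keeping matched samples at 4°C. Chill, dilute to a common low Ficoll concentration so that pelleting is comparable, and spin at 10,000 × g for 20 minutes. Read the supernatants by polyclonal ELISA against matched standards.

Normalise to the respective cold samples, fit midpoints, and calculate each variant's shift from wild type within each medium. Compare those shifts between media, with confidence intervals.

Choose two clearly destabilised variants, counting any revealed only by Ficoll as candidates. Your control should match wild type in both media. Evidence on how often buffer hides defects is sparse, so your shortlist may survive. The cell lines will still be needed to test folding in neurons.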